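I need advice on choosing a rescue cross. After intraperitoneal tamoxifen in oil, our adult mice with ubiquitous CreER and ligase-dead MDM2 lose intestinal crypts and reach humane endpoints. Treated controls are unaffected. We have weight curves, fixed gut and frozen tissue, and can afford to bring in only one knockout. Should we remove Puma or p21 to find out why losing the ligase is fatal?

Hold off on either cross until you know there is a lethal phenotype to rescue. In this genotype, the intraperitoneal injection can itself precipitate gut failure, probably by adding stress while p53 accumulates. Controls lack that sensitivity and give no warning. You could spend a year breeding mice to explain an injection injury.

With protocol coverage, induce a few mutants and Cre-positive wild-type siblings subcutaneously, matching your earlier doses. The usual course above 20 g is 3 mg once, followed by 2 mg daily for three days. Record weight every day and take intestine on days 5 and 10. Verify p53 accumulation, and compare allele-specific PCR with your frozen samples so that weak induction cannot explain survival.

If switching matches and the gut stays intact, either cross would address sensitivity to the procedure, and your question needs reframing. Check lipase, ALT and AST for less visible injury. If disease persists by both routes, a rescue cross is better justified. Evidence for the route effect is limited, so let your pilot decide.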